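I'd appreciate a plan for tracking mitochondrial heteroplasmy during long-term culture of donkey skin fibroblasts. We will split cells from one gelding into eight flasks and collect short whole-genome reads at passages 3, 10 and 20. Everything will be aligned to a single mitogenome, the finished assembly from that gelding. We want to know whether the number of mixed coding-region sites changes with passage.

A mixed site appears when reads stacked over one position carry different bases, and the aligner decides which reads join that stack by their resemblance to the reference. When a donkey's reads are aligned to a mitogenome from the other deep clade, far more sites look mixed than on one from its own. Here the cells and the reference come from the same animal, so no flask at any passage has a lineage mismatch. One reference is the right design.

Process all 24 libraries alike. After alignment, take out duplicate and quality-failed reads, and retain properly paired primary alignments whose mapping quality exceeds 30. Use bases of quality 20 or better at positions covered at least five times. Score a coding-region site as mixed when its minor base makes up at least 15% of the reads.

Go ahead with the gelding's assembly for every library, plot each flask's count across the three passages, and estimate the trend with flask as the repeated unit.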